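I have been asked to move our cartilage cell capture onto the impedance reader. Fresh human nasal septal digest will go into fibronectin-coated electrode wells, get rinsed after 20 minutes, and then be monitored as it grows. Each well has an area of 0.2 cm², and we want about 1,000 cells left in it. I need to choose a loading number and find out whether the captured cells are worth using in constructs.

I'll load 1,000 ÷ 0.55, or about 1,800 cells. Roughly half of fresh septal cells can stick, so assuming the articular 10% would overload my wells fivefold. Other labs get mixed results, so I'll verify attachment by counting.

I'll also grow the rinsed-off cells and unsorted digest. Expansion and cultured stem cell markers will probably look alike, and capture has shown no matrix gain over unsorted cells. Since findings on collagen and unattached cells' multipotency conflict, I'll compare all three at one passage for three-dimensional matrix, collagens I and II, and differentiation.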